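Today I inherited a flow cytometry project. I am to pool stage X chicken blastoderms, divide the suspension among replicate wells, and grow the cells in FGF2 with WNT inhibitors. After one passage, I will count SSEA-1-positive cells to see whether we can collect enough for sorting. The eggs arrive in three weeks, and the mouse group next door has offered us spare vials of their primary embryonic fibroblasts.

The number of chicken cells that remain stem-like in this medium depends heavily on which mouse fibroblasts lie beneath them. Primary embryonic fibroblasts let most differentiate, whereas the STO line usually supports colonies. Pooling embryos will not change that, and the cytometer would simply count the few stem-like cells left. Even both WNT inhibitors together would not save those wells, so I will order STO today.

I will arrest the STO with mitomycin C at 10 µg/mL for two hours, wash them, and plate them on 0.1% gelatin the day before seeding. The pooled area pellucida cells will get IWR-1, XAV-939 and 4 ng/mL FGF2, renewed daily. On day two or three, I will move them onto new STO using Accutase. A feeder-only well will help me set gates.

If yield is low, I will examine the feeders first, since more FGF2 makes passaging worse. The STO advantage is unexplained and not widely tested, but splitting a spare pool across both feeders will check it here. I should book the sorter early, because these cultures fade within several passages.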